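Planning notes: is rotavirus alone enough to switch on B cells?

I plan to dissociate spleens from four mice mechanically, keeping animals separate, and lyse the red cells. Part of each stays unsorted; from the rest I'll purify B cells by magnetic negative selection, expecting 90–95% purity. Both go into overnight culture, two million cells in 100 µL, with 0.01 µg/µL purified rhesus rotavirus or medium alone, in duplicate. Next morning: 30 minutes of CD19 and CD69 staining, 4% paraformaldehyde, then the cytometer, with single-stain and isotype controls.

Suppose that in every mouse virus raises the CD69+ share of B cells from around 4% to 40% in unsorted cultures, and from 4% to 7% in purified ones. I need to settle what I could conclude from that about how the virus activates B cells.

Consider what one of your purified B cells goes through. After the same dissociation and lysis as its unsorted counterpart, it spends perhaps another hour in cold buffer while antibodies and beads attach to its neighbours. Could that leave it unresponsive? Handling would have to abolish about nine-tenths of the response, yet negative selection leaves its receptors untouched, such cells routinely respond well, and it has all night to recover. That is unlikely, and an anti-IgM or LPS well would confirm it.

It then sits in a crowded well at 20 million cells per mL, with ample virus. Nutrients may run low, but the unsorted cells are equally crowded and respond strongly. By morning CD69 should still be high if it was induced, and staining before fixation preserves it. The main thing this cell has lacked is its non-B neighbours and their signals.

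You could reasonably conclude that virus alone is insufficient for most of the overnight CD69 response, which depends on non-B spleen cells or their products. The rise from 4% to 7% could reflect weak direct activation or help from the 5–10% contaminating cells. Dendritic cells and type I interferon are good candidates, but identifying the helper needs add-back, supernatant transfer or receptor blockade, and direct virus binding to B cells could still contribute.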